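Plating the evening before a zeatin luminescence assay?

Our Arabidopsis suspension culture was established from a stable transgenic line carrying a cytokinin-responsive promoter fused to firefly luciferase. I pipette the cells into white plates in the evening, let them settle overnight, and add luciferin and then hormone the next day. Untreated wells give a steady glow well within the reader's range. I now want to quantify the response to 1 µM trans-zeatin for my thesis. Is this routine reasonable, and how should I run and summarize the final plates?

Best answer: Your routine is reasonable, and you can go on plating in the evening.

The overnight wait is a concern in freshly transfected suspension protoplasts. There, newly delivered plasmid is expressed without hormone, and by morning the accumulated luciferase probably masks most of the induced signal. The remedy in that system is to add luciferin about 6 hours after transfection and hormone an hour later.

Your cells come from a stable line. They carried and expressed the reporter long before you plated them, so plating does not start a burst of expression from new DNA. The six-hour schedule does not apply, and a standard assay will do.

1. Dispense equal amounts of well-mixed culture, with at least four wells each for hormone and mock. Cover the plate to limit evaporation and leave it overnight as usual.
2. Add your normal amount of luciferin to every well and allow the light output to settle.
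3. Record a baseline, for example every 5 minutes for an hour. Check that the wells assigned to the two conditions agree.
4. Add trans-zeatin to 1 µM, and give the mock wells the same volume of matching solvent.
5. Resume reading immediately, and continue long enough to cover the rise and peak in your line.
6. Calculate the area under each curve (AUC), using the same interval after treatment for all wells.
7. Report fold induction as AUC(treated)/AUC(mock), and the activity due to hormone as AUC(treated) − AUC(mock).
8. Repeat with independently grown batches of culture, since wells from one flask only tell you about technical variation.

Show the time courses beside the summary values in your thesis. The steady glow in untreated wells is the basal activity of your line, and the mock wells are the right reference for it.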